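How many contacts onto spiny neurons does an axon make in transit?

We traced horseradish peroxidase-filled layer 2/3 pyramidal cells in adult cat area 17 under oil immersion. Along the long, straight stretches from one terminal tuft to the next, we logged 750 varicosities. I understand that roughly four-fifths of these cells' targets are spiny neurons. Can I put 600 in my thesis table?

Varicosity counts arise because the label fills every bulge in an axon, whatever it contains. Within terminal tufts, almost all bulges are synaptic boutons. Along the stretches linking them, nearly half hold mitochondria without vesicles and have no synaptic target.

Convert to synapses before assigning targets, multiplying linking counts by about 0.55 and any tuft counts by about 1. Your entry becomes 750 × 0.55 × 0.8, or roughly 330. Call it approximate, since the linking factor rests on little material. Following some of your varicosities through serial electron micrographs would test it.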